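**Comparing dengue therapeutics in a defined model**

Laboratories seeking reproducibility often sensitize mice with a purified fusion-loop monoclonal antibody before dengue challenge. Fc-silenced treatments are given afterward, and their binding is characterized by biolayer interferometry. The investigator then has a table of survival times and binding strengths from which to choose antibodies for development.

Such survival data appear to arise partly from competition between treatment and enhancer. A single monoclonal, like mouse serum, can therefore defeat candidates that would protect against human antibodies. Before discarding any, repeat the comparison with human sera from primary infections with another serotype, ideally testing several donors individually.

For each serum, also divide K562 infection with serum plus candidate by infection with serum alone. Low ratios indicate protection across epitopes better than strong binding or neutralization does. This relationship is only lightly tested, so confirm it in the animals.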